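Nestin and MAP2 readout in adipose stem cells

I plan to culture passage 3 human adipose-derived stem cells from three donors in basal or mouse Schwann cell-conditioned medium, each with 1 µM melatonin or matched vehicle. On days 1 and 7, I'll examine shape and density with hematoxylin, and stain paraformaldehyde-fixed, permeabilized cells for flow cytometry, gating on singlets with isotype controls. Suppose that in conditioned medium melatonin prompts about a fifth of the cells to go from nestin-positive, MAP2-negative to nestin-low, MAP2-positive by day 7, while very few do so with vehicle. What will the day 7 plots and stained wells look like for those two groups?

I'm comparing two groups that share donors, conditioned medium, solvent and culture time, so anything the mouse Schwann cells contribute should largely cancel. What might not cancel is a difference in the cells themselves once some have changed state.

My first thought is background. Adipose stem cells are large and autofluorescent, and an isotype control only approximates an antibody's nonspecific binding. If the responders shrink, their nestin signal could fall partly because they contain less cytoplasm. But a change in size or background would tend to move both channels in the same direction, whereas here nestin falls and MAP2 rises. With isotypes for each condition and a look at scatter, I doubt this could create or erase a shift involving a fifth of the cells.

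I also wonder whether both groups survive harvesting equally well. Cells with processes may lose them on detachment, taking some MAP2 along, or be lost as clumps at the singlet gate. MAP2 is also present in the cell body, though, and even losing half the responders selectively would only turn 20% into about 11%. That would still stand well above vehicle, and I have no reason to expect such heavy loss with gentle dissociation.

So on day 7, with both markers stained together, I expect the vehicle plot to show one main nestin-positive, MAP2-negative cloud with very few MAP2-positive events. With melatonin, most cells will stay there, while roughly 20% will form a second cluster or tail at lower nestin and higher MAP2. The hematoxylin wells should both be dominated by spindle-shaped or flattened cells. Melatonin wells may contain a minority with compact bodies and thin processes, but they could look much like vehicle, since the marker switch requires no change in shape or density. I would read that as a shift toward neuronal marker expression, without yet claiming functional neurons.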